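When does a mutant count as a zero? Colicin N makes E. coli leak potassium, provided that a certain surface sugar is present. Removing the enzyme that attaches the sugar prevents leakage. Removing one that supplies its precursor hardly helps, possibly because a little sugar still gets attached.

Now take a β2 adrenergic receptor mutated to disconnect it from signalling. When overproduced, it still raises calcium substantially, probably because cells amplify a small input. In both examples, an apparently decisive change leaves a sizeable response.

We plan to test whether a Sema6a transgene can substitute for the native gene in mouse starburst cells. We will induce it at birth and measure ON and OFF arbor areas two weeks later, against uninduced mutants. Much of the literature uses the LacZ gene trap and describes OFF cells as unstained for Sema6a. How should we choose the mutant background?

A rescue needs an empty baseline, because leftover activity does some of the replacement's work in advance.

| Role | Bacteria | Receptor | Mouse |
|---|---|---|---|
| Presumed zero | Supply mutant | Disconnected mutant | Gene trap |
| Suspected remainder | Some sugar | Some signalling | Normally spliced message |
| Persisting output | Leakage | Calcium rise | OFF arbor growth |

With the trap, the baseline would read high, and OFF cells would seem to have nothing to rescue. This allele strongly affects ON cells but apparently retains enough function to conceal that both types need Sema6a.

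Follow the bacterial example and close the route completely. Delete an early coding region in the germline, using a floxed allele and Sox2-Cre, then backcross for about five generations and breed out Cre. Confirm by western blot that uninduced homozygotes lack the protein, and score rescue in both cell types. Before calling transgene expression in OFF cells ectopic, test the negative staining against a tagged native allele or developmental single-cell sequencing.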